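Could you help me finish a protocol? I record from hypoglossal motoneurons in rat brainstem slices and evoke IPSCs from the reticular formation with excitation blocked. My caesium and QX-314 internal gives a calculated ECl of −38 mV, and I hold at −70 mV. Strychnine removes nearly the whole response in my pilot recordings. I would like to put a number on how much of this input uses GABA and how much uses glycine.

Add voltage steps before concluding that GABA contributes little. Even in a dialysed cell, the two IPSCs can reverse 10–15 mV apart and up to about 30 mV below calculated ECl. Your GABA response could be sitting almost at reversal, where a large conductance passes hardly any current.

In each motoneuron, evoke IPSCs during steps from −105 to +15 mV. Repeat in strychnine, then add gabazine to confirm that nothing remains. Subtract the baseline and average over a fixed window, such as 4–20 ms after the shock. Correct each command by subtracting the junction potential and the product of total current and uncompensated series resistance.

Fit splines against corrected voltage. The strychnine curve represents GABA, and control minus strychnine represents glycine. Take both slopes at −60 mV as conductances and report g_GABA/(g_GABA + g_gly), along with your stimulus and window.

Labs disagree about these offsets, so inspect your own zero crossings. If they coincide, a simple current ratio will serve.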